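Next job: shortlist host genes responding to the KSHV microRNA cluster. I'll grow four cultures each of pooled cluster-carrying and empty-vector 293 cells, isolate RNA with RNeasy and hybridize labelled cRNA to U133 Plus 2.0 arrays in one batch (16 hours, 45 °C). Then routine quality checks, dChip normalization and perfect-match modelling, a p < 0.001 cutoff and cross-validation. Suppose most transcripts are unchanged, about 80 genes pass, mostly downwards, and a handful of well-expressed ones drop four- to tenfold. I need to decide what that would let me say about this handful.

What the scanner measures is labelled cRNA bound to probes, so I first ask whether I could get a four- to tenfold drop with no change in the transcript. Normalization can mislead when much of the transcriptome shifts, but here most of it is steady, the arrays are in one batch, and a scaling error would move many genes together. Noise can inflate ratios near background, but these genes are well expressed. Cross-hybridization and saturation, the main weaknesses of perfect-match signals, usually compress differences. A bad probe or blemish would not repeat across a probe set and four cultures. Processing might alter the exact ratio, but it is very unlikely to invent one this large.

If nothing differed, roughly 54,000 probe sets at p < 0.001 could give up to about 50 chance passes, which matters for the weaker members of my 80. But I would expect those to be mostly small changes in both directions, not large, consistent losses of abundant transcripts.

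The remaining question is why the RNA fell. Pooling averages out individual integration sites and clonal quirks, and the empty vector controls for selection, although replicate cultures still share their pool's history. The cluster is therefore the likeliest cause. Yet a transcript lost through a repressed transcription factor looks just like one bound by a microRNA, and these drops exceed what a single seed site usually gives, so multiple sites or indirect effects may contribute.

I can say that this handful is really and strongly reduced at the RNA level in cluster-carrying cells, and I can put these genes at the top of my shortlist as cluster-responsive candidates. I would run the plan as it stands, refine the fold changes by RT-qPCR, and reserve the term direct target until UTR reporters with site mutations and microRNA inhibition support it.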